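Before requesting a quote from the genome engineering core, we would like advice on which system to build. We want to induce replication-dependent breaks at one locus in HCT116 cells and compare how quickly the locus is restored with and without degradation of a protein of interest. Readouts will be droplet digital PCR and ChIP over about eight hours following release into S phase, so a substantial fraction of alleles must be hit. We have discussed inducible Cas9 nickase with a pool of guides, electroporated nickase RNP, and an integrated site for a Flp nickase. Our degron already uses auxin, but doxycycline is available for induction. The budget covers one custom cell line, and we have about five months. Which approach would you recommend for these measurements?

I'd use electroporated nickase RNP in your existing degron line. It delivers a sharp, high dose, whereas doxycycline induction takes hours and varies between cells, blurring an eight-hour course.

Pilot D10A with two or three guides nicking the same strand, since opposing nicks can give replication-independent breaks. Arrest with palbociclib (about 1 µM, 20 to 24 hours), add auxin, and electroporate shortly before S entry, timed by EdU. Include nontargeting and still-arrested controls, and check that degradation doesn't delay replication.

Cas9 can renick restored alleles, so ddPCR reports breakage and repair together. Compare ChIP kinetics alongside it. Tandem H840A nickase sites can also suppress repair in egg extract, perhaps because Cas9 stays bound. That may not apply to D10A or cells, but compare recovery with single and pooled guides, and use one if it hits enough alleles.

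Hold the cell line budget until this month-long pilot is done. Choose inducible nickase if electroporation spoils release or limits ChIP material, and Flp if you want a protein-linked nick resembling trapped topoisomerase I.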